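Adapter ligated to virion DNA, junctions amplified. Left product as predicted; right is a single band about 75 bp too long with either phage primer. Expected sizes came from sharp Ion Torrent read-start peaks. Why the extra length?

Most likely, the right end really lies about 75 bp beyond your predicted position. The same excess with two phage primers argues against mispriming and places the extra DNA between the outermost primer and the adapter primer.

A sharp Ion Torrent read-start peak can lie this far inside the physical end, even when the other end is exact. If terminal DNA is lost or underrepresented in the library, the peak and coverage step move inward together, and a replicate library can repeat the error. The assembly may also lack the last 75 bases, terminal reads may have been clipped, or you may have picked an internal peak. Less likely is an adapter concatemer, which would usually give a ladder and affect both ends.

Sanger sequence the right product from the phage primer, ideally at least 100 bases from the predicted junction, and send the left product too. Phage sequence continuing to the adapter means you should move the terminus to that junction. Search that extension against the whole assembly, since a match near the left end indicates a direct terminal repeat. Treat any repeat length taken from the peaks as a likely minimum, and recalculate it from the sequenced ends. Tandem adapters mean you should repeat the ligation with less adapter, preferably unphosphorylated.

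While waiting, check that your expected size included the adapter and any primer tails, and inspect soft-clipped reads at the right peak. If the junction remains ambiguous, run-off Sanger sequencing on about 1 µg virion DNA will locate the end without ligation.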